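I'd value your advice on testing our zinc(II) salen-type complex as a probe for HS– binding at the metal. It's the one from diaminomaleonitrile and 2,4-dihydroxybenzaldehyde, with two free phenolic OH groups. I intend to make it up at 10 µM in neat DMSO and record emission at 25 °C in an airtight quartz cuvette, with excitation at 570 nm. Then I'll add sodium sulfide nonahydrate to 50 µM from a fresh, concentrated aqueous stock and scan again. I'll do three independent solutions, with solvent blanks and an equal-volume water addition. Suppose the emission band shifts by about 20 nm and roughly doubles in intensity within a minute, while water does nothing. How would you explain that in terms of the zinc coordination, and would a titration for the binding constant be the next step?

My first thought is that HS– could displace axial DMSO from zinc and alter the emission. But I need to consider what the reagent delivers. Aqueous sodium sulfide is essentially HS– plus hydroxide, so you are adding about five equivalents of strong base to an unbuffered probe with two free phenols.

That is enough to deprotonate both, and hydroxide is especially basic in DMSO. The resulting phenolates are conjugated with the electron-accepting dinitrile bridge, so they could easily produce a rapid 20 nm shift and doubled intensity, partly by changing absorption at 570 nm. The water control adds no base and cannot test this.

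I therefore wouldn't assign the change to zinc coordination. Deprotonation is the likelier explanation, although binding could accompany it. I would also postpone the titration, because proton transfer can give a convincing saturation curve and a meaningless binding constant.

First I would add 50 µM tetrabutylammonium hydroxide with matched water, and separately a poorly coordinating base such as DBU, comparing absorption and emission. Matching spectra would point to deprotonation. Then I would test the methoxy analogue and look for bound SH by proton NMR. Switching to NaSH alone won't settle it, since HS– is also basic in DMSO.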